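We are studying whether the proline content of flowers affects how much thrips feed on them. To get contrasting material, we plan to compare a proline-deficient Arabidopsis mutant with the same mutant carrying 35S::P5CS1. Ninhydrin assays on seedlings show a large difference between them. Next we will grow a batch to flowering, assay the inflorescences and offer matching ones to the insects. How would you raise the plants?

Most people would avoid stress and drop any line whose expression fades. However, 35S-driven P5CS can switch off around flowering, erasing your contrast in every line. Apply 100 mM NaCl twice weekly from flowering onset through the last harvest, which can recover floral proline. Grow both genotypes and wild type with and without salt. Compare feeding between salted transgenics and salted mutants, since salt itself may affect the insects. The supporting evidence is slim and concerns pollen work, so first assay at least three inflorescence samples per group. Proceed if salted transgenics clearly exceed salted mutants and approach unsalted wild type.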